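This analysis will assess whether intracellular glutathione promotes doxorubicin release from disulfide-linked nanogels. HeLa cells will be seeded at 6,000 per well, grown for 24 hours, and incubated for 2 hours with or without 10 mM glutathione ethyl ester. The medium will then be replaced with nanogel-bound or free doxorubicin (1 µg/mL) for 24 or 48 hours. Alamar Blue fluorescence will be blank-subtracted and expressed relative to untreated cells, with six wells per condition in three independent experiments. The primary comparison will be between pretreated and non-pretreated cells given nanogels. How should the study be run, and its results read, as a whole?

Alamar Blue works as a viability assay when reducing activity per cell is similar across conditions and the medium contributes little. Thiols can reduce resazurin, but the ester is removed at least 24 hours before reading. Even 10 mM glutathione inside roughly 20,000 cells amounts to only a few micromolar across the well, so direct interference should be small.

The ester might instead alter growth. To mimic enhanced release, a two-hour exposure would have to cause lasting inhibition, which is unlikely in HeLa cells if the solution is fresh and neutralized. A general effect would also appear with free doxorubicin, and ester-only wells would measure it directly. Any protection by glutathione would tend to hide enhanced release.

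The comparison also relies on pretreatment raising glutathione while nanogels enter. HeLa cells already contain millimolar amounts, and the increase will fade, so the difference may be modest and a null result would be weak evidence.

The study can proceed essentially as planned, with a rinse after pretreatment, matched doxorubicin content and Alamar Blue read in fresh medium within its linear range. Drug-free wells with and without ester should provide the respective baselines, and empty nanogels would check carrier toxicity. The likeliest result is that free doxorubicin is most toxic and little affected by pretreatment, while nanogels become somewhat more toxic after it. A pretreatment effect greater for nanogels than for free drug supports glutathione-promoted release, albeit indirectly. Equal shifts indicate a general change in sensitivity, and no shift may mean that endogenous glutathione already suffices.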